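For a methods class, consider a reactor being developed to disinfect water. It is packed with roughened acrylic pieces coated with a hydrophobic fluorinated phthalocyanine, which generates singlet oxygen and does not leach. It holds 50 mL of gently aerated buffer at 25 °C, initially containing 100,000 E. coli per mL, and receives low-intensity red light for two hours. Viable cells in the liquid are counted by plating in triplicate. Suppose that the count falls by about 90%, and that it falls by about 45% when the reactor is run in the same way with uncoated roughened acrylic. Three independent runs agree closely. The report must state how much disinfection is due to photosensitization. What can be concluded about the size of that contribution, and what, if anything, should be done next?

It is tempting to subtract 45% from 90% and credit photosensitization with 45 percentage points. If the losses act independently, survival fractions multiply, so the better comparison is 0.10/0.55 = 0.18, or about 82% fewer cells with the coating. But does that difference require light?

Chance is an unlikely explanation given three closely agreeing runs. Leached dye is excluded, and both reactors share the same buffer, aeration, temperature and illumination.

The surface, however, is not shared. Your count falls when cells die, but also when they leave the liquid. Losing 45% under conditions this mild suggests that roughened acrylic already captures bacteria. A hydrophobic fluorinated coating could capture more, or fewer, and might have some contact toxicity. Replication would reproduce any such bias faithfully.

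Capture and killing may also interact. Singlet oxygen lasts only microseconds in water and travels well under a micrometre, so it mainly reaches cells at the surface. Stronger adhesion could improve killing, yet killing a cell that is already stuck changes nothing in the liquid count. Even a dark comparison could therefore miss real photokilling if only the liquid were sampled.

These data show that the coated reactor removes more viable cells from suspension, but they do not establish the size of the photosensitized contribution. I am confident of that. I expect some photokilling, although it could account for little or most of the difference.

Next, run coated and uncoated packing in both light and darkness, otherwise identically, in three independent runs. In each, also plate cells recovered from the packing by a detachment procedure checked to preserve viability. Report photosensitization as the light-versus-dark log reduction in total viable cells with coated packing, minus the corresponding reduction with uncoated packing. Until then, describe the 90% as overall removal from the liquid.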